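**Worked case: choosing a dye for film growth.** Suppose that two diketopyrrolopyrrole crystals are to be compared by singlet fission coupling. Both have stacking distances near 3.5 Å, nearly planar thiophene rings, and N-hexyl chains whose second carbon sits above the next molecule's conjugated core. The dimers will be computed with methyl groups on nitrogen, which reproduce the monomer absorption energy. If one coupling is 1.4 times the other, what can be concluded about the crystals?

The justification for the shortcut concerns one molecule, whereas the result concerns the meeting of two. Absorption can be indifferent to a substituent that nevertheless reaches into a neighbour's orbitals. Removing it then preserves the property used as a check while disturbing the one being sought.

In these crystals, the second carbon and its hydrogens occupy just such a position, and methyl stops one carbon short. The factor of 1.4 therefore describes the abbreviated dimers. If the missing atoms contribute differently in the two crystals, the more weakly coupled dye could be chosen.

Calculations on perylenediimides indicate the possible scale. Chains overlying a neighbouring core can leave excitation energies nearly constant yet alter the fission coupling up to about twofold, with no consistent direction, so that hydrogen or methyl caps can misrank packings. Contact is the probable cause. Whether diketopyrrolopyrroles behave likewise needs its own test.

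Retain at least ethyl in both dimers, along with any further atoms close to the partner, preserving the crystal conformation and stacking. At one affordable level, calculate each coupling with methyl, with this longer cap and with hexyl. If the chains are harmless, all three should agree. Otherwise, adopt a cap long enough to match hexyl, and prefer one crystal only when its lead clearly exceeds the error that remains.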